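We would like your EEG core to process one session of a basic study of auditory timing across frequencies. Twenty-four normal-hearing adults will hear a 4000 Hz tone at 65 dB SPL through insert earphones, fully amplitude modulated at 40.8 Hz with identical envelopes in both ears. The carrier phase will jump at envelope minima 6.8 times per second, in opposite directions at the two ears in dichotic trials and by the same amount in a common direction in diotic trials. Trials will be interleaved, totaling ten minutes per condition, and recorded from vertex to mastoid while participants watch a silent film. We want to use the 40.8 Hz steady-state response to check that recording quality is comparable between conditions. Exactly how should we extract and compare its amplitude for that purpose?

The check works only if the conditions should evoke the same 40.8 Hz response. Since 6 × 6.8 = 40.8, the sixth harmonic of any response to the jumps falls in your measurement bin. An audible change in interaural phase could also perturb the steady-state response itself. Either might mimic or conceal a difference in recording quality.

However, human sensitivity to interaural carrier phase disappears at around 1500 Hz, far below your 4000 Hz tone. Envelope timing remains usable there, but your envelopes are identical. Monaural effects of the jumps should be small and matched, because the jumps are equal in size and occur at zero amplitude. Interleaving balances drowsiness and electrode drift, while inserts at this level make substantial stimulus artifact unlikely. The standard Fourier analysis is therefore appropriate.

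Cut the vertex-to-mastoid recording into nonoverlapping five-second epochs starting at the same envelope phase, omitting trial onsets. Each holds 5 × 40.8 = 204 modulation cycles and 5 × 6.8 = 34 jumps. Apply identical filtering and artifact rejection to both conditions, record the proportion rejected, and retain equal numbers of epochs within each participant.

Average the epochs in the time domain for each participant and condition, then take an untapered Fourier transform, giving bins 1/5 = 0.2 Hz apart. Read the amplitude at 40.8 Hz as twice the coefficient's magnitude divided by the number of samples. Estimate noise as the root mean square amplitude of the ten bins on either side.

Express each participant's dichotic-to-diotic amplitude ratio in decibels, and do the same for noise. Call the conditions comparable if the 90% confidence intervals for both means across your 24 participants lie within a margin chosen beforehand, such as ±1.5 dB.

I expect closely matched amplitudes, and I am confident that you can use this response as your quality check as planned.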